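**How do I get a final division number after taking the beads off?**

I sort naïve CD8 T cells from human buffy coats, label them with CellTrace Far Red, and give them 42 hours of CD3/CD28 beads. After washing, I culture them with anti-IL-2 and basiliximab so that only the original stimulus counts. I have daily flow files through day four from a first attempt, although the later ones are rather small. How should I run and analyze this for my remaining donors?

Those small files probably reflect death from IL-2 deprivation, which makes the plateau unreliable however you analyze it. Keep both antibodies, but add recombinant human IL-2 at 31.6 U/mL when you replate. That dose goes with 5 µg/mL of clone MQ1-17H12 and 1 µg/mL basiliximab.

Although this is more IL-2 than the antibodies can neutralize, expect better survival with essentially unchanged division. Weak signaling through the receptor's beta and gamma chains might explain it, but that is unproven. Don't assume it works without basiliximab.

Collect absolute live counts at washout and then daily. Convert each generation's count to C_i = N_i/2^i, where i is the generation, and report the peak of Σ(i × C_i)/ΣC_i.

The concentrations come from just one group, so retain your current condition as a control. Myc decline and mean division should agree wherever both conditions have enough cells. Extra division means you should cut the dose.

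Include plain-medium wells too, especially if you compare donors' survival, since blocking and supplementing can both conceal differences in IL-2 production.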